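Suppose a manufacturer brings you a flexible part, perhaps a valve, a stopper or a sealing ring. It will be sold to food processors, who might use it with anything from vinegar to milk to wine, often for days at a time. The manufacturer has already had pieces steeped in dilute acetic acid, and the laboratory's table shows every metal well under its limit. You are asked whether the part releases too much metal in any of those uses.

Run two liquids, 3% acetic acid and 50% ethanol, and let the worse result decide, element by element. That choice matters more than anything else you will do at the bench.

You have all learned that acids dissolve metals, and for zinc and aluminium that instinct usually serves. With certain rubbers it serves for lead too. But other elastomers lose far more lead to ethanol, sometimes upwards of a hundredfold, and nickel can favour ethanol as well. A part can sail through in acid and still fail. Perhaps ethanol pulls out metals bound in organic additives, though that is unproven. Either way, the manufacturer's table speaks only for acidic, aqueous foods.

So, give each liquid its own replicate pieces, in polypropylene tubes. Work out the surface area, remembering the edges you cut, and add two millilitres per square centimetre. Start blanks for both liquids now and treat them like samples throughout, so that each liquid gets its own quantification limit. Hold everything at forty degrees Celsius for ten days. You may use twenty-four hours when real contact lasts no longer than a day, but never project from it, because lead can be invisible on day one and excessive by day ten.

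Weigh the blotted pieces beforehand and on both of those days. Marked swelling followed by weight loss hints at breakdown, yet a piece that hardly swells can still release plenty.

Next, collect the liquid, spike it with an internal standard such as ruthenium, and dilute it tenfold in 3.5% nitric acid. Sonicate at seventy degrees for ninety minutes to evaporate the ethanol, top the volume back up, and measure by ICP-MS, correcting with your standard.

Now check each element's higher number against its limit, and rerun anything marginal. If you know the real geometry, multiply by area over volume in use, then divide by area over volume in your tube.

The evidence is too slim to tell you which polymer families behave best, or how well ethanol imitates milk. Test every formulation, and when a failure matters, check it in the food.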